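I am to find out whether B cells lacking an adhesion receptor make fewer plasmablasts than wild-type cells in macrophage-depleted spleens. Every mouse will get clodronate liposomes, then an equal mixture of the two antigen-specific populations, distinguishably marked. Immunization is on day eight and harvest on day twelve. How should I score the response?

I'll be counting cells after a treatment that may hit more than its target, and such extra damage tends to get blamed on the target. Clodronate can shrink the entire splenic B cell pool, making general loss resemble failed priming. Reports are mixed, so anyone comparing treated with untreated mice should check total B cells.

That mistake, though, needs a comparison across treatments, and I have none. Both genotypes sit in one spleen, with one dose and one pool. Dividing each count by total B cells would put the same number under both and leave their ratio untouched.

I'll take ordinary bead counts of plasmablasts per spleen for each genotype, compare the log counts as pairs within mice, and state the result for clodronate-treated hosts.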